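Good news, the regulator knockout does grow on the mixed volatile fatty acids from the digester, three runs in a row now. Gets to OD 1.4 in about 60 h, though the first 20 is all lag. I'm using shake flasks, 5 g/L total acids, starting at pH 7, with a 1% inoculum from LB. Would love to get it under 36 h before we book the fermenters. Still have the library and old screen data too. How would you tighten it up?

I'd change the inoculum first, since a small transfer from LB probably explains most of that lag. Go from LB into your production medium with 2 g/L acids, then use that culture in mid-exponential phase to start the main flasks at OD 0.15 to 0.2. Assuming you currently start near 0.03, your doubling time averages about 7 h, so reaching 1.4 would take 20 to 24 h plus any remaining lag. That could meet your target with no further engineering.

The next suspect is acid inhibition, especially if the mix is rich in propionate or longer acids. If so, start at 2 to 2.5 g/L and feed the rest in two portions once growth is under way. Starting at pH 7.3 can also help by reducing the undissociated acid. However, consuming these salts raises the pH, which may be slowing the later growth, so use 50 to 100 mM MOPS and check that it stays below about 8. Use baffled flasks filled to 10 to 20% at 200 to 250 rpm to keep oxygen from limiting.

To separate these, compare LB and adapted inocula at the same starting OD, each at 2.5 and 5 g/L, in triplicate. Add a synthetic acid mix at 5 g/L with the adapted inoculum. If that grows much faster, suspect ammonia or sulfide in the digester liquor, and dilute or air-strip it. Save supernatants for HPLC or GC, because an acid that lingers shows you which pathway is limiting. Blank against uninoculated medium too, as digestate can darken or precipitate.

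If you're still above 36 h, passage three lines on the real feed for 50 to 100 generations, transferring before stationary phase, then sequence the fastest isolates. Meanwhile, if one acid lingers, part of its pathway may still be repressed. Check the old screen for a second repressor modestly enriched on that acid and more strongly on a neighboring chain length, and try deleting it in your knockout, even if it does nothing alone. I'd also use the old screen data to interpret the evolved mutations and rescreen only if evolution stalls. Book the fermenters once you hit the target on two digester batches, since the acid composition will vary.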